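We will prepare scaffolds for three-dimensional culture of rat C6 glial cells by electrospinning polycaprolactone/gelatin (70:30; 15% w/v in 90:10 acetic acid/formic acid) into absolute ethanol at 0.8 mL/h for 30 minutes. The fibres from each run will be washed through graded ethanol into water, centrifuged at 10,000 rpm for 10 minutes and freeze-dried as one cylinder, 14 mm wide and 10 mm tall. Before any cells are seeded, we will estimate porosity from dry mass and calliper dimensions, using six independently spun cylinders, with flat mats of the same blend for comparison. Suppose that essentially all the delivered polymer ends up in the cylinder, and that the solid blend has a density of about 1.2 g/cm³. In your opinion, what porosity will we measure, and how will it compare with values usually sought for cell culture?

Your estimate depends only on how much polymer sits in how much space. Each run delivers 0.4 mL at 150 mg/mL, or 60 mg, which occupies 0.050 cm³ as solid. A cylinder 14 mm wide and 10 mm tall has a volume of 1.54 cm³, so its bulk density is about 0.039 g/cm³ and only 3.2% of it is polymer.

I did wonder whether centrifugation would squeeze out the pore space. It can pack wet fibres, but any packing is already reflected in your final dimensions. To bring porosity down even to 90%, the same 60 mg would have to form a disc only about 3.2 mm tall at that width. Compression by the callipers is similarly minor, since reading the height 1 mm short lowers the result by less than half a percentage point.

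Uncrosslinked gelatin could also leach during the water washes. You have assumed essentially full recovery, but even losing all 18 mg would raise porosity by only about one point at the same dimensions.

You should therefore measure about 97% porosity (96.8% on these figures). That is above the roughly 80 to 90% often quoted as a target for culture scaffolds, and comfortably meets the common aim of over 90% for open three-dimensional constructs. It will very likely exceed your flat mats too, for which 70 to 90% is a rough expectation. The figure describes total void space in the dry scaffold, so how far the C6 cells penetrate will also depend on the size of the openings and how well the cylinder holds its shape when wet.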